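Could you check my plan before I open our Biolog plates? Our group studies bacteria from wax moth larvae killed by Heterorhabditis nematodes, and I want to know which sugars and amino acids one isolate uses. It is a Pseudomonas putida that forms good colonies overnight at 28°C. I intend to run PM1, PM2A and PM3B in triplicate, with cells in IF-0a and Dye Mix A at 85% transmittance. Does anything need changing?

Go ahead as planned. The fluid would need changing for Photorhabdus, the symbiont of those nematodes, because IF-0a is reported to inhibit it and tested strains could not use inorganic nitrogen. That calls for ammonium-free M9 salts, with a little Casamino Acids on carbon plates and mannose on nitrogen plates. Your isolate is a Pseudomonas, and sharing a habitat gives no reason to expect the same trouble. Keep IF-0a, add the manufacturer's usual carbon source for PM3B, and score wells against each plate's negative control.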